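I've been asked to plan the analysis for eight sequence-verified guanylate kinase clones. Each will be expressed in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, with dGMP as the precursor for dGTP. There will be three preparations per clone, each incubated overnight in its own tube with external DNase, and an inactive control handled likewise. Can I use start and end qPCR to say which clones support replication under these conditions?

I'm assigning activity through a small product, so I should ask whether it could have come from elsewhere. Mobile products can make idle compartments look busy. In a pooled selection with these lipids, inactive genes amplify beside active ones, probably on escaped nucleotide, and I'd want 30 mol% cholesterol and a mixing test.

But false credit needs a different genotype within reach. Each of my tubes contains one clone, so any nucleotide passing between liposomes was made by the same variant that receives it. A dead clone has nobody to feed it.

I'll keep the membrane and the layout. For each preparation, I'll raise the per-cycle amplification factor to the power of starting Ct minus final Ct, then compare each clone's three values with the inactive control.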